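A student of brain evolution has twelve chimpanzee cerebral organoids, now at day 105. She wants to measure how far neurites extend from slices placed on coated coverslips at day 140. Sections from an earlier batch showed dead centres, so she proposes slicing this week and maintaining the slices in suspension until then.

Question 1: What does her proposal put at risk?

It risks attachment. Even a few days afloat can leave slices unable to grip coated glass.

Question 2: What schedule should she follow?

She should leave the organoids whole until day 140, then cut, allow 1–3 hours of recovery, and plate. Evidence on timing is only qualitative, so any longer wait needs checking against fresh slices from that batch.

Question 3: Why are dead centres tolerable?

They usually fall away, leaving living rings that can adhere and extend neurites.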